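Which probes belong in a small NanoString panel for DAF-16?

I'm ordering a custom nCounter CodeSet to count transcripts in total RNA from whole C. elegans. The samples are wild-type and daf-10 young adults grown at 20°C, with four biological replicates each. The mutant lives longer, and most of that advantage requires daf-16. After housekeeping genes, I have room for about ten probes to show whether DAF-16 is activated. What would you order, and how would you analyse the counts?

Most people would start by filling those slots with sod-3, mtl-1 and other genes induced in daf-2 mutants. You could count those perfectly and still miss your signal. At this stage, daf-10 worms leave sod-3 and mtl-1 essentially unchanged. What they share with daf-2 is mostly a drop in DAF-16-repressed transcripts, usually two- to fivefold, and switching instruments won't alter that.

1. Spend six slots on the repressed genes dod-17, dod-24, C32H11.4, T19D12.4, T24B8.5 and ZK6.11. Give another to sodh-1, whose induction is less secure. Use two for sod-3 and mtl-1, and run daf-2 RNA to show that those probes work.

2. Check that counts clear background, normalize to several stable housekeeping genes, and take log2 values. For each gene, subtract the wild-type mean from the mutant mean. Report one average for repressed targets and another for induced targets. A consistent decrease in the first group fits activation even when the second sits at zero.

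3. Add daf-16 and daf-12 nulls, each with and without daf-10, all fed the same batch of bacteria. Many of your markers respond to microbes, and several need DAF-12 to go down. Keep them, and let the crosses sort out who regulates what. Compare each double with its matching single null, and run a two-way ANOVA on log2 counts. A DAF-16 claim requires both a smaller daf-10 effect without daf-16 and a significant interaction.

4. If the whole panel is unchanged, move to RNA-seq. Test the up and down sets separately for hypergeometric enrichment against independent DAF-16 lists, and against DAF-12 and pathogen-response lists. With n changed genes, K targets and N measured genes, chance predicts nK/N matches. Verify new candidates by qRT-PCR.

5. Check lifespan in the doubles before assigning function to either factor.

Support for these markers comes largely from a single allele and age, so try a few by qPCR before ordering. Your counts also can't rule out induction confined to one tissue.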